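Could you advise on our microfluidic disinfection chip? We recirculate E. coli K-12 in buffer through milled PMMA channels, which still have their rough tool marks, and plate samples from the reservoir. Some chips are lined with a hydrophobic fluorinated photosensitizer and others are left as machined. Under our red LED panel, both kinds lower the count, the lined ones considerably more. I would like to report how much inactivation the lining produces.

Pump the suspension through lined chips in darkness and use that loss as your baseline. Rough PMMA can hold back many bacteria, whereas a fluorinated lining may retain hardly any, despite being hydrophobic. Subtracting the machined chip's loss would then charge the lining for adhesion that it has prevented, and understate its killing.

Run both chip types lit and dark, at least three times each. Keep milling, tubing, flow, aeration, temperature and sampling times the same. Convert each run to log10(starting count / ending count).

Take lit minus dark for the lined chips. From that, subtract lit minus dark for the machined chips, which measures damage from light or heat. This treats the losses as independent. If dark lined chips lose almost nothing and the machined runs agree, virtually the whole drop belongs to photosensitization. List the machined chip's loss separately.

Reduced sticking has little evidence behind it beyond one strain and coating, so let your dark run decide. If it shows a sizeable loss, dislodge and plate the retained cells and compare total survivors.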